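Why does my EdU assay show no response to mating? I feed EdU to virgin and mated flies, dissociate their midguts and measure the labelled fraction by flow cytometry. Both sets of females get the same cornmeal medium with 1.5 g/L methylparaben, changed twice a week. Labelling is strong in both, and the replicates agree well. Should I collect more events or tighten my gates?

Best answer: Tilt the virgins' vials under a lamp first and look for a shiny, mucous coating. Microbes can overgrow preserved food, and virgin vials seem prone to this because they lack burrowing larvae. Microbial stress drives gut regeneration, so your controls may incorporate as much EdU as mated females. Neither gating nor extra events can reveal what prompted that DNA synthesis.

If you find a coating, rerun with 3 g/L methylparaben in both groups, keep the solvent equal, and supply fresh food every day or two. Log surfaces at each change, drop coated vials under a rule set in advance, and report how many each group lost. Prepare one cytometry sample per vial.

Keep both groups on your old routine in parallel. If virgin labelling falls on clean food and a gap opens, husbandry probably caused your null. If both are low, confirm mating and reconsider the labelling window.

The doubled dose is bench experience without a controlled dose comparison, so watch survival and egg output. Skip it if surfaces are clean and virgin turnover is low.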